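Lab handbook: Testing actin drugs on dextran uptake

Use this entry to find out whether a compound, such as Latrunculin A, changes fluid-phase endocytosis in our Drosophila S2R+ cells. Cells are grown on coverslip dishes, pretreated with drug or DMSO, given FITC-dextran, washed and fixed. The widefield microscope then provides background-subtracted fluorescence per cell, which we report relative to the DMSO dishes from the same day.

1. **Pulse for 1 minute with 1–2 mg/mL dextran, timing each dish individually.** These cells can expel over a third of their dextran within 5 minutes. Latrunculin A slows exit as well as entry, so longer pulses can hide a twofold entry defect. If images are dim, improve detection or add more dextran.
2. **Add 3, 5 and 10 minute pulses.** Keep drug exposure at 30 minutes including the pulse, so only labeling time varies.
3. **Measure efflux before interpreting any null.** Load untreated cells for 2 hours, wash, and chase in drug or DMSO without dextran. Sample densely over the first 5 minutes.
4. **Keep the shortest pulse below 0.2/k, where k is the initial fractional loss per minute.** Signal then stays within about 10% of entry. Long loading can underestimate k, so check that early control uptake is linear.
5. **Add 30 mM ammonium chloride after fixation.** Acid quenching of FITC otherwise mimics loss.
6. **Plot drug/DMSO against pulse length.** A fading deficit with slower efflux means both directions are inhibited.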